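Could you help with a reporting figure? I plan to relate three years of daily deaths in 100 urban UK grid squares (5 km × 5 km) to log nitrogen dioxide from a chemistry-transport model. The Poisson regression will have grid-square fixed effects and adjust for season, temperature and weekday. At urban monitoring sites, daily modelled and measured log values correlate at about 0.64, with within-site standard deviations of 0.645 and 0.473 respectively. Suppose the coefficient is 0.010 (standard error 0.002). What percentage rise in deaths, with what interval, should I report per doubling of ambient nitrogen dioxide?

I picture a resident breathing through the day. Her body responds to the actual air, while my regression sees the model's version, including peaks that never reached her. Fixed effects remove persistent offsets between squares but leave these daily errors.

Could they be harmless? They would be if real concentrations followed modelled swings one for one on average. Here the slope of measured on modelled values is 0.64 × 0.473/0.645, or about 0.47. A modelled doubling therefore brings her only about a 38% real rise, and the coefficient is roughly halved. I wonder whether monitor noise exaggerates this, but independent noise lowers the correlation and raises the measured standard deviation in compensating ways, leaving the slope unchanged.

Assuming natural logs, the uncorrected result is 0.70% (95% interval 0.42% to 0.97%) per doubling of modelled concentration. Dividing by 0.47 gives a coefficient of 0.021 with standard error 0.0043.

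I would report about 1.5% more deaths per doubling of ambient nitrogen dioxide (roughly 0.9% to 2.1%), labelled as calibration-corrected. That assumes the monitors represent their squares and the slope is known exactly. For the final figure, I would re-estimate the slope within sites with the same season, temperature and weekday adjustments, and bootstrap its uncertainty into the interval.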